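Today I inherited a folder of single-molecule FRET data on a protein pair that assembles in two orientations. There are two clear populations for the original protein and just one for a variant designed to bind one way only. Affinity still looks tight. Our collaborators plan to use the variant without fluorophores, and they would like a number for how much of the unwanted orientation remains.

I am tempted to write "none," but these data test the substitution and the fluorophore together. Even at a terminus, a dye could weaken one orientation enough for a feeble mutation to finish it off. The original's two peaks only tell me that both survive labeling, and tight affinity could come entirely from the other orientation.

What I need most is the variant itself, with and without dye, in one independent assay. Pulling would work if the orientations differ mechanically. I would tether at defined sites, require marker unfolding from each partner and classify whole traces, ideally running both forms of the original too.

Then I will turn each unwanted fraction f into odds, f/(1−f). Labeled over unlabeled variant gives the dye bias. Unlabeled variant over unlabeled original gives the mutation's real effect. If our collaborators incubate for hours, I should vary contact time, since brief contacts may reflect association rates.

They will get the unlabeled variant's fraction. For now I will tell them it is unresolved, from almost nothing to nearly the original level, possibly a majority.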